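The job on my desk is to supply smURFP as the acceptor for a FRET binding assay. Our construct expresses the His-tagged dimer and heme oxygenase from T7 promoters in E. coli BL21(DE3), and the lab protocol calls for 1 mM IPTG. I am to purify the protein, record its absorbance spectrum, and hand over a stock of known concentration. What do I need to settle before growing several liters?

I need to know how much of the protein carries biliverdin. An empty chain adds to the protein concentration but cannot act as an acceptor, so poor loading would weaken FRET even when binding is good. Heme oxygenase does not guarantee loading, and I cannot assume one biliverdin per dimer. Occupancy can shift severalfold with induction, and both sites can fill.

Induction therefore comes first. With pBAD in TOP10, grown in LB for 72 hours at 37 °C, going from 0.02% to 0.002% arabinose can take loading from about a fifth to about nine in ten. That is thinly documented even there, and I cannot count on it transferring to BL21(DE3) and T7.

1. I will grow small cultures with 1 mM and 0.1 mM IPTG, keeping everything else the same, and purify both on nickel.

2. I will compare A642/A280 for relative loading and measure protein yield. Weaker induction should cost some protein, though I cannot predict how much. Because the assay needs the actual loaded fraction, I will also run intact-protein LC-MS.

3. To fill the remaining sites, I will shake 40 µM weakly induced protein with 400 µM biliverdin in PBS plus 10% fetal bovine serum for 24 hours at 37 °C, then repurify on nickel to remove free biliverdin. Together, these steps can bring mostly loaded protein close to saturation.

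4. If I have only poorly loaded protein, I will try that incubation on an aliquot, since rescue of such material is unproven. If A642/A280 rises substantially after repurification, I will confirm covalent attachment by LC-MS before treating the rest. If the ratio stays flat in any batch, LC-MS will show whether it is already full or fails to attach biliverdin.

I will keep 1 mM IPTG if it already gives the loading the assay needs. Otherwise, I will scale up at 0.1 mM if the ratio improves at a tolerable yield, and schedule an extra day for incubation and repurification.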